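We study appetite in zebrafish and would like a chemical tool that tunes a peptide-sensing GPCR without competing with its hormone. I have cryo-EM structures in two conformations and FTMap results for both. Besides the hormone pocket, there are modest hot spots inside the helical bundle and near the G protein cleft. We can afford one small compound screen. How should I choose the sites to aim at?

FTMap distributes a limited number of probe clusters, so whatever your hormone pocket and lipid sites collect is unavailable elsewhere. This probably explains why good GPCR allosteric pockets often fall well below the 16 clusters expected of druggable sites in soluble proteins. Let placement within each map decide.

Remap both conformations using only the seven-helix domain, with side chains repaired, and submit the same files to FTSite. Accept any cavity that either program places first, second or third in either conformation. For the remainder, total the hot spots that share a cavity and lie within roughly 5 Å of each other, and accept totals reaching the top three, although this rescue has little evidence behind it. Superimpose the hormone and resolved lipids to identify their sites, then prioritize the other candidates by count, with no minimum.

Before buying compounds, see whether this procedure puts a hot spot within 5 Å of a known modulator's position in a related receptor, and admit lower ranks if necessary. Membrane-facing sites may go undetected, and only experiments can establish binding.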